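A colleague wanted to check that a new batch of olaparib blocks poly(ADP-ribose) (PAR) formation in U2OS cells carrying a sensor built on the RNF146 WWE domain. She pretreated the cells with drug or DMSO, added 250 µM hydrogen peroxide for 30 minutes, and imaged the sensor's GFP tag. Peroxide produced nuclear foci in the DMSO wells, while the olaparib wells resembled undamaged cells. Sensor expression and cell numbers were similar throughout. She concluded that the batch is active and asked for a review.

These foci form because peroxide breaks DNA, PARP enzymes build PAR at the breaks, and the WWE domain carries its fluorescent tag to the polymer. Blocking synthesis leaves the probe dispersed.

The dose would be a concern if the WWE domains were fused to luciferase fragments. In that format, light output after 30 minutes can peak near 50 µM peroxide and be suppressed above it, so 250 µM can make a functional sensor appear unresponsive. One would then lower the dose and run a nonbinding WWE mutant to check for effects on luciferase.

Here, however, she imaged GFP. No luciferase reaction stands between PAR binding and the measurement, so that ceiling does not apply. The foci in her DMSO wells also show directly that the dose and timing gave a detectable response.

Her conclusion stands. She should keep the 250 µM treatment, count foci per nucleus with one threshold for all images, average within each well, and compare olaparib with DMSO across replicate wells. The batch can go into routine use.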